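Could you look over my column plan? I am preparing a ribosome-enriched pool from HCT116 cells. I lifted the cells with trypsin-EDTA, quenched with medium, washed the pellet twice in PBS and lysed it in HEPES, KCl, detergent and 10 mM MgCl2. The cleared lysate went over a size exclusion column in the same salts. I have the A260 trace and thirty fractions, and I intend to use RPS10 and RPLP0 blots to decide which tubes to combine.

The usual approach is to let these two proteins stand for their subunits, and its weakness is that their attachment depends on the buffer. When excess EDTA is added to human lysate, RPS10 can leave the small subunit almost entirely and RPLP0 partly leaves the large one.

Your only EDTA touched intact cells and was washed away before lysis. The ribosomes have been in 10 mM magnesium ever since, so both markers are appropriate and your plan stands.

1. Load an equal share of each fraction beside a sample of input, keeping the remainder cold.
2. Probe for RPS10 and RPLP0, using unsaturated exposures.
3. Align the bands with the A260 trace. Expect both proteins in the early, strongly absorbing fractions, ahead of most soluble protein.
4. Combine the tubes where both markers are strong. Include any neighbouring tubes rich in RPS10 if you also want free 40S subunits.
5. Leave out the trailing edge if purity matters more than yield, and keep magnesium in the storage buffer.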